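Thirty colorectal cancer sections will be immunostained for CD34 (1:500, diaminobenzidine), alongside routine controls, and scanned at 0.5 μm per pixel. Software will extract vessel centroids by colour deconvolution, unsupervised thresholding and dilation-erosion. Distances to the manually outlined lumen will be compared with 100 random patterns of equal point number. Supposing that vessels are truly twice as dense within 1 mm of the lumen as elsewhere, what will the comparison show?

Random points spread over the same tissue show what distances to expect from its shape alone. Because each simulation contains the observed number of points, the comparison tests where vessels lie, independently of their overall abundance.

Suppose, for illustration, that the first millimetre makes up 20% of the tissue. It will receive about 20% of random points, whereas doubled density gives it 40/(40 + 80), or about 33%, of the vessels. With hundreds to thousands of vessels per section, that excess is well above sampling variation.

Automated detection will occasionally merge neighbouring vessels or split one into fragments. However, 0.5 μm pixels resolve capillaries well, and merging would have to remove about half the superficial vessels, while sparing deeper ones, to erase the difference.

The comparison will therefore show vessels lying closer to the lumen than expected by chance. In most sections, the observed distribution should rise above the simulation envelope within the first millimetre and show a corresponding deficit farther away, giving a shorter mean distance across the 30 tumours.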